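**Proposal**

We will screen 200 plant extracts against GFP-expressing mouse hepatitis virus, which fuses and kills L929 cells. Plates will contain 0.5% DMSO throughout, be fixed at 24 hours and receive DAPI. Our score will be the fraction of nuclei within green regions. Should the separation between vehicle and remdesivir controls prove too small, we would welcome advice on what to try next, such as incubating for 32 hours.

**Review**

The score admits only cells that have kept their label through a damaging process. When damage also strips the label, the worst-affected material escapes measurement, and more damage can yield less signal. Work on degenerating axons has a comparable trap. A stabilising drug leaves some stretches without the scaffold protein spectrin, for unknown reasons, so inspecting only stained stretches flatters the drug.

Here the error would run against the drug. Vehicle wells probably contain the most cells that have died and lost GFP, which pulls their score towards the remdesivir wells. Fluorescence peaks at about 20–24 hours, so waiting until 32 would probably narrow the gap further and cost you active extracts.

Reanalyse the images first. By 24 hours some syncytia are GFP-negative but still attached, and your score treats their nuclei as uninfected. Detect them from DAPI alone as clusters of closely packed nuclei, with cutoffs that capture hand-marked examples and almost nothing in equally dense uninfected wells. Tabulate syncytia beside GFP area and cell number. If dark syncytia are common in vehicle wells, run a time course and fix at or just before the peak.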